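Dear colleague,

It is easy to call the strong upper band on a membrane protein blot glycosylated. Heating in SDS detergent can create that band by aggregating the protein, and it will still be absent from control cells. A preparation can produce a new species that satisfies our checks every time we repeat it.

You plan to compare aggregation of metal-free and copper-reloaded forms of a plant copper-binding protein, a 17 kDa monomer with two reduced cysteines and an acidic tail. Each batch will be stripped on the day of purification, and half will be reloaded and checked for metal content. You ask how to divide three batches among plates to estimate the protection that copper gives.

All your replicates pass through one chemically active step, so any side product will recur in each. Copper loading is your hot detergent, although the change to fear is cysteine oxidation, which an ordinary gel may miss.

Superoxide dismutase can suffer this irreversibly while regaining full metal content and activity. Probably as a result, it can stop aggregating under conditions where cell-metalated enzyme still does. Your protein may differ, but you risk a very precise overestimate.

Divide every batch four ways: as isolated, stripped, reloaded, and reloaded then stripped again. Put all four on each plate, and treat batches as your replicates. Beforehand, allow a day to measure metals and count thiols by maleimide-PEG gel shift. If reloading costs thiols, or the second stripping fails to restore aggregation, estimate protection from the as-isolated and stripped samples alone, quoting the actual copper occupancy.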